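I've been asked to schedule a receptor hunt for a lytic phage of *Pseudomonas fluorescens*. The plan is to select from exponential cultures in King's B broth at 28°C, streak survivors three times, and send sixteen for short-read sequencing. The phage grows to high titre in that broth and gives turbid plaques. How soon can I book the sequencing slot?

My timetable assumes that survivors will be mutants, but I only know that the phage multiplies. A phage can do that while sparing most of a population, if the growth conditions leave little receptor exposed. The spared cells then crowd out any mutants.

That is probably why LUZ24-like selections on PAO1 can fail in LB and work in acetate medium. Labs disagree, and mine is another species, so I need a test. Otherwise I could spend the slot on sixteen sensitive isolates.

Since medium may determine whether I get mutants at all, I'll schedule that test first: 24-hour curves from 10⁵ CFU/mL, with and without phage at MOI 1, in King's B and in MOPS with 20 mM acetate, calcium and iron. I'll book once something visibly clears, allowing time for preculture, selection, all three streaks and retesting in that one medium.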